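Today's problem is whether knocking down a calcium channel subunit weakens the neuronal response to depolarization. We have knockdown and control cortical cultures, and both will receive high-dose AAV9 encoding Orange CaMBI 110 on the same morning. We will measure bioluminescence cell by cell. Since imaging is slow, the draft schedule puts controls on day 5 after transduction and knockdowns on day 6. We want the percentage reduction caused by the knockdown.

That calendar could manufacture your result. Strongly expressed Orange CaMBI 110 forms puncta over time. A punctate neuron still looks labeled, yet it yields little bioluminescence and no response. The group imaged later may contain more such neurons and appear impaired even if the knockdown does nothing.

The most valuable change is to record both groups on day 4. By day 5, much of a culture may be unusable. If you need several sessions, stagger the transductions and include both groups in each.

Treat that day as a starting estimate, since the evidence is slim and lower doses may allow longer. Beginning on day 3, inspect fluorescence daily under high magnification and tally punctate cells. You are ready when the label is diffuse and a sister dish produces measurable luminescence that climbs with potassium. What if it is dim? Weak, uniform fluorescence can be given another day. Puncta mean you need new cultures, imaged sooner or given less virus.

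At the microscope, take a fluorescence image first. Use it to exclude punctate neurons before anyone sees a trace, and report the exclusions for each group. Then add 100 µM furimazine and acquire 2-second exposures with 2×2 binning through a high-aperture 40× objective, leaving out the emission filter. After a baseline period, raise potassium to about 30 mM final.

The baseline falls as substrate is used. For a short recording, fit unstimulated frames with B(t) = (B₀ − P)exp(−kt) + P, where B₀ is initial brightness, k is the decay rate and P is the plateau. Convert background-subtracted light, L, to L(t)/B(t) − 1. Expect modest increases, as the sensor's entire range may be only about threefold. A calcium-insensitive luciferase should stay almost flat.

Now calculate your reduction as 100 × (1 − mean knockdown response/mean control response).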